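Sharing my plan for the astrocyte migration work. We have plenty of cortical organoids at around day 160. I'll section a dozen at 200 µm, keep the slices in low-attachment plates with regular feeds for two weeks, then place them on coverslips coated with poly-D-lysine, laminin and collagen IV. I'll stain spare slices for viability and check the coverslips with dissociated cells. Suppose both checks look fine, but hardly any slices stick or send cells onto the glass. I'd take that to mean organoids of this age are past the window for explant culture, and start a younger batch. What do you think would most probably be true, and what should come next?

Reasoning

Age would be a convincing explanation if the cells able to migrate had disappeared by day 160. Cortical organoids at that stage are generally gaining astrocytes and still contain glial progenitors, so the biology points the other way. A much younger batch could give good neuronal outgrowth while offering fewer of the cells of interest.

Good viability would make widespread death unlikely, and attachment of dissociated cells would largely clear the coating. Neither check, however, tests the surface that an intact slice presents to the glass. Dissociation exposes individual cells, which settle directly onto the substrate, whereas a slice has to make contact through its outer layer and remain still long enough to grip.

That draws attention to the two weeks in low-attachment plates. Freshly cut neural tissue has a flat face with exposed cells and matrix. Left floating, it tends to heal over, round up and reorganise into a compact body with a smooth covering of cells and processes. Such a slice could be perfectly alive yet adhere poorly, and without attachment there would be no outgrowth regardless of its ability to migrate. Drifting in deep medium would make this worse. Since every slice would have had the same floating period, the experiment could not separate its effect from that of age.

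The most probable reading is therefore that the slices sealed and rounded during the holding period, and that the organoids remain usable. The exact mechanism is uncertain, but age is clearly the weaker explanation. Before starting a younger batch, cut fresh slices from the same stock and plate them that day alongside held slices, keeping both in minimal medium until they attach. Outgrowth from the fresh slices alone would implicate the holding period, which should then be dropped.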